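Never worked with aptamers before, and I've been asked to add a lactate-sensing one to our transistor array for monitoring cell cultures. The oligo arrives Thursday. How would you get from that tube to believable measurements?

First prove it in buffer, then in medium against an independent lactate assay. I'm assuming gold gates and a thiolated oligo, so check that before Thursday. Carbon or oxide surfaces need different coupling.

1. Get the original paper's binding buffer, and order a scrambled control. Cultures can reach 20 mM lactate or more, so check the aptamer's range.
2. Spin the tube down, dissolve to 100 µM in nuclease-free water and freeze aliquots.
3. Reduce an aliquot with 100-fold excess TCEP for an hour. Dilute to 1 µM in binding buffer, heat at 95 °C for five minutes and cool.
4. Incubate on clean gates overnight in a humid box. Backfill with 1 mM mercaptohexanol for an hour, rinse and keep wet.
5. Once the baseline settles against an Ag/AgCl reference, titrate 0.1 to 30 mM sodium L-lactate on at least three devices, holding pH and ionic strength constant. Blanks, glucose and scrambled gates should respond little.
6. Repeat at 21, 25 and 35 °C and your measurement temperature, each with its own blank. Some aptamers' signals vanish or reverse with temperature while they still bind, probably because they refold differently, so do this before rejecting a silent one. Measure where the response is strong and keeps its sign.
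7. Recalibrate in medium at your measurement temperature, then compare spent samples with an enzymatic assay. Serum already contains lactate.

Start with withdrawn samples diluted in binding buffer, since continuous exposure brings fouling, nucleases and drift. Above all, run a pH-only control, because cultures acidify as lactate rises and transistors can convincingly mistake one for the other.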